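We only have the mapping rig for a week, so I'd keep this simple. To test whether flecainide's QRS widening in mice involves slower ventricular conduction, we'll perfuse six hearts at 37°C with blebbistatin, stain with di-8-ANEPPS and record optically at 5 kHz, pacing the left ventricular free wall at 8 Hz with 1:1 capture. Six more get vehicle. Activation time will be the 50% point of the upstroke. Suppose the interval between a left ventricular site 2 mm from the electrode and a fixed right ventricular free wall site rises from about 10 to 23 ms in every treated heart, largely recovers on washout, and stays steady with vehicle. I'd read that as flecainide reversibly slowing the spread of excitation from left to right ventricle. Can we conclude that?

Let's see what else could add 13 ms to that interval. My first thought is that flecainide reduces excitability, so the tissue may take longer to fire after each stimulus. But you're timing between two sites in the tissue, and a delay at the electrode shifts both equally, so it cancels. Could the stimulus be exciting your near site directly at baseline and failing to under drug? Two millimetres is only a few milliseconds of travel, and making the near site fire later wouldn't in itself lengthen the interval.

Then there's the optical upstroke, which averages over some depth and will probably broaden with sodium channel block. The 50% point is fairly insensitive to broadening, and any shift shared by both sites cancels again. You'd need a difference between sites larger than an entire normal upstroke to fake this. And at 0.2 ms per frame, the change is 65 frames, so resolution is ample.

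What about rate, given that the block is use dependent? You've fixed it at 8 Hz with 1:1 capture, and 23 ms sits well within a 125 ms cycle, so you won't be pairing different beats. Blebbistatin suppresses motion, and temperature is controlled. A deteriorating heart or dye toxicity could slow conduction, but that should appear with vehicle too, and it wouldn't reverse on washing out flecainide.

The more interesting possibility is that the route changes. The wave could travel through the wall, cross the septum or enter the Purkinje system, and flecainide might block one path and force a longer one. Two sites wouldn't distinguish that from uniform slowing, which would matter if you were quoting a conduction velocity or naming the tissue responsible. But you're saying that excitation takes longer to spread from left to right ventricle, and that's true either way. It's also the kind of delay that would widen the QRS, and you're only asking whether it's involved.

So with the interval more than doubling in all six hearts, recovering on washout and holding steady with vehicle, yes, you could conclude that flecainide reversibly slows the spread of excitation from left to right ventricle. I'd use the week just as you've planned.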